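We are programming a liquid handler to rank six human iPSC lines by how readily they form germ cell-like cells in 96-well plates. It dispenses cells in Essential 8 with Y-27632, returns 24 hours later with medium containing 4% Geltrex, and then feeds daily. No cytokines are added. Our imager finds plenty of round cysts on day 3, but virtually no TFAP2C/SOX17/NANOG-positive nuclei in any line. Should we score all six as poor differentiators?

That score would blame the donors' cells for something your schedule causes. Even capable lines make epiblast-like or amniotic cysts without germ cell-like cells when matrix first arrives at 24 hours. In microplates, as in larger dishes, the overlay must come early to get germ cell-like cells alongside the amnion-like cells that induce them.

Give the robot an extra visit on the first day:

1. Seed 35,000 cells/cm² in Essential 8 with 10 µM Y-27632, using wells coated with 1% Geltrex.
2. At 2.5 hours, gently exchange for cold-mixed Essential 8 containing 4% Geltrex and 10 µM Y-27632.
3. At 24 hours, supply fresh overlay without Y-27632, and repeat daily.

Run each plate's clock from its own seeding, and prepare the first overlay separately because it alone contains the inhibitor. On day 3, report triple-positive nuclei divided by all nuclei, for which a few percent is normal. The best interval has not been finely mapped, so try roughly 2, 12 and 24 hours for each line before you rank them.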